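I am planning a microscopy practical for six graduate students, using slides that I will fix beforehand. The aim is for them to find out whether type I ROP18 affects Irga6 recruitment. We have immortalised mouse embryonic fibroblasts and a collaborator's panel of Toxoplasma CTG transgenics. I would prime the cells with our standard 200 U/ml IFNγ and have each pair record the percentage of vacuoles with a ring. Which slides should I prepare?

Your most important slides will be ones primed with just 0.3 U/ml IFNγ. With CTG in these cells, ROP18 thins the Irga6 coat most clearly at that concentration, and the difference cannot be detected above roughly 3 U/ml. Given only the standard slides, your class would wrongly decide that the kinase leaves recruitment alone.

1. Prime cells at 0.3, 1 and 200 U/ml.
2. Infect each set with the active ROP18, inactive ROP18-D394A and empty-vector lines. That makes nine conditions, and lets students see that the reduction needs kinase activity.
3. Preview the 0.3 U/ml controls. Switch the main exercise to 1 U/ml only if their rings are too dim to quantify.
4. Have students measure ring brightness on around 40 vacuoles per condition, with the same exposure for all lines at a given dose. They should record percentages too, but a badly depleted ring still earns a tick on a score sheet.

Have the class draw its conclusion from the lightly primed cells, then use the 200 U/ml slides to show what they would have missed.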